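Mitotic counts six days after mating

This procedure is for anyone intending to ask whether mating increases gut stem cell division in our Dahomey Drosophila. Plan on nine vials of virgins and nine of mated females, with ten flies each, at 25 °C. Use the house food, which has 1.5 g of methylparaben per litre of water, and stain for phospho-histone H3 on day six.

1. Check both groups' food daily for mucous film. It recurs in virgin vials on one facility's preserved food and probably lifts control counts.

2. If there is none, keep the house recipe.

3. If there is film, test 3 g of methylparaben per litre of water against house food in both groups, solvent matched, because improvement is not assured.

4. Compare survival, egg laying and mitoses in clean mated vials to detect preservative effects.

5. If film and virgin mitoses fall without side effects, switch both groups and repeat the experiment.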